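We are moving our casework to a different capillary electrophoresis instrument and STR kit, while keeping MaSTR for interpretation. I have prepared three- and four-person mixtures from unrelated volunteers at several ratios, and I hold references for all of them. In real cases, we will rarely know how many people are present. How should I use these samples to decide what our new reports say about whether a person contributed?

The usual approach is to validate at the known contributor count and adopt the "sub-source" figure, but that can hide a serious weakness. That figure, the Simple likelihood ratio (LR), can reject non-donors convincingly at the correct count yet support their inclusion when one extra contributor is assumed. It does not hold a person in one position across loci.

Build your reports around the Overall LR, despite the name "sub-sub-source". It takes the product of locus LRs for each position, then the mean of those products, which addresses contribution in any position. Non-donors tend to stay beneath or near 1 when you overcount.

After verifying your version's definitions, analyse the three-person mixtures as two, three and four, and the four-person mixtures as three, four and five. Tabulate both LRs for donors and many simulated non-donors. At most about 1/x of non-donors should reach x. Watch for lost donors when undercounting, and expect reruns to agree within about tenfold.

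Existing evidence is too narrow to predict the inflation on your platform, so these runs must establish it.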